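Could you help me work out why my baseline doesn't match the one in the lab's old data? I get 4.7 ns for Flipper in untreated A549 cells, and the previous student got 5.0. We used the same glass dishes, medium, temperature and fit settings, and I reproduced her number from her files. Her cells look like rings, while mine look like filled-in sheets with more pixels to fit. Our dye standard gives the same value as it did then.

You're most likely imaging a different plane. Rings suggest she focused through the middle of the cells, while sheets suggest you're on the membrane against the glass. Membrane adhered to glass reads roughly a quarter of a nanosecond lower than free membrane, possibly because adhesion alters lipid packing. That's about the size of your gap, so both numbers can be right. The standard and your reanalysis make an instrument or fitting problem unlikely.

I'd check in this order:

1. Image five to ten cells at the glass, then in 1 µm steps upwards until they resemble hers. Use her pinhole setting, and fit the sheet's interior at the glass and only the outline higher up. If the lifetime rises to about 5.0 ns, you've found it.
2. If the interior stays bright higher up, you're probably including internal membranes, which have shorter lifetimes. Set the pinhole to 1 Airy unit, image within about 15 to 30 minutes of staining, and mask out vesicles.
3. If your cells are too flat to give rings, match her seeding density and time since plating. Crowded A549 cells are taller, and confluence itself can shift the lifetime.

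If a gap remains with matching images, try fresh probe and an earlier passage, then compare treatments against your own same-day controls.

To continue her dataset, use her plane and record its height above the glass. The edge of your sheets is no substitute, since it mixes adhered and free membrane. The outline has fewer pixels, so pool them into one decay per cell and collect extra frames if needed.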